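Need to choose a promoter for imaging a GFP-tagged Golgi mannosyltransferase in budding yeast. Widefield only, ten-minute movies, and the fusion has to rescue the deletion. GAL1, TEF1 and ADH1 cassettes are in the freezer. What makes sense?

Of those three, I'd use ADH1, integrated as a single copy. The native promoter is better still if you can tag the gene at its own locus, because excess Golgi enzyme can spill into the ER or vacuole. TEF1 is stronger and only worth trying if ADH1 is too dim. GAL1 overexpresses heavily and changes the carbon source, so save it for induction or shutoff experiments.

1. Put monomeric GFP on the C terminus with a short flexible linker. Most of these enzymes are type II membrane proteins with targeting signals at the N terminus. The tag will be lumenal, where superfolder variants do well.
2. Test rescue in two or three integrants against the parent and deletion, using a phenotype your mutant shows, such as hygromycin B sensitivity or altered invertase mobility.
3. Look for scattered, moving puncta, ideally alongside a red Golgi marker. A nuclear ring or bright vacuole suggests excess or misfolded protein, even if the fusion rescues.
4. Image log phase cells in low-fluorescence synthetic medium on concanavalin A coated glass. Start with 100 to 200 ms exposures every five seconds at low power, or small z-stacks every two to three seconds to track individual cisternae.

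If your strain is ade2, add extra adenine (about 100 mg/L) to suppress vacuolar autofluorescence.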